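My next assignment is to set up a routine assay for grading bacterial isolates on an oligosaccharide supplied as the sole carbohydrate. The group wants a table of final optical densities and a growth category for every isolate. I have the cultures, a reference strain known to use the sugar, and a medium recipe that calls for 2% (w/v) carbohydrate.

Run a concentration series reaching well below 2% before fixing the recipe. That is my first task, because yield may pass through a maximum, leaving the customary dose short by almost half. Picking an arbitrary low dose could starve the cultures instead.

I will start the reference and several isolates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, alongside no-sugar and lactose controls. Inoculum and base medium must stay the same throughout. Three biological replicates, followed for around 72 hours, should let me catch any second growth phase.

A graph of blank-corrected final OD against concentration will show where to screen. I will choose one level near the top and keep a second, since isolates may differ. Anything headed for a weak or moderate grade gets its own series and a confirming run. My table will show concentrations, peak OD, category changes and the shortfall, 1 − (screening OD / peak OD).

This decline is thinly documented and unexplained, so I will neither borrow someone else's optimum nor write off a low plateau as acidification.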